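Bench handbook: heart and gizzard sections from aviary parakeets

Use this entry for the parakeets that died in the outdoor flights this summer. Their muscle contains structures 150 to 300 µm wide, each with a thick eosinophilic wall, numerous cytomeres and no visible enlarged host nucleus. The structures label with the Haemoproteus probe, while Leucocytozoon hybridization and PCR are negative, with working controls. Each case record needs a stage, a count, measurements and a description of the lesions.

Record these structures as Haemoproteus megalomeronts by routine morphology.

A missing central body, meaning an enlarged host nucleus, raises a concern when the parasite is Leucocytozoon. Its ordinary meronts can crowd into a vessel and imitate one encapsulated megalomeront, so the wall then needs smooth muscle actin staining and a search for lining cells, erythrocytes and branches. These parakeets have Haemoproteus alone, whose megalomeronts normally lack a central body. Its absence gives no reason for that extra work.

1. Enter the probe, PCR and control results in the case record. They establish the genus, which determines the morphological criteria that apply.

2. Match each labeled structure to its H&E profile. Hybridization identifies the parasite, but the stage is read from its form.

3. Describe the wall and cytomeres, and assign the megalomeront stage. Do not cut deeper in search of a central body, because that would consume tissue looking for something this genus does not produce.

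4. Count the megalomeronts on one designated section per organ, treating each separately encapsulated body as one. Objects this large persist through many consecutive sections, so adding counts from adjacent slides would inflate the total.

5. Measure the tissue area and divide the count by it. Profiles per square millimeter allow samples of different sizes to be compared.

6. Measure the longest diameter and the width perpendicular to it, stating whether the capsule is included. Label these as profile measurements, since an off-center cut understates the full size.

7. Note rupture, hemorrhage, muscle necrosis and inflammation. These changes help the pathologist judge how much the infection contributed to death.

8. Photograph representative structures with a scale bar so that the diagnosis can be reviewed. Sign out the finding as "Haemoproteus megalomeronts," followed by the organ, density, size range and associated lesions.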